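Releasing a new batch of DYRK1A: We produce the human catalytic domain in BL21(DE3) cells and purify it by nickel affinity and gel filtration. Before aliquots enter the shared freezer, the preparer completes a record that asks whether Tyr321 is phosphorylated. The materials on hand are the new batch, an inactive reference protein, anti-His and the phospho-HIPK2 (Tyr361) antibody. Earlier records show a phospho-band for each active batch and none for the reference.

1. Prepare Y321F and fresh inactive protein under the batch's expression conditions. Y321F is the essential addition, because the inactive reference lacks every autophosphorylation site's phosphate and cannot distinguish among them.
2. Blot all three with each candidate antibody, general anti-phosphotyrosine and anti-His. Homology and citations do not excuse a reagent from testing: the HIPK2 antibody recognizes bacterial Y321F too.
3. Calculate (phospho-signal minus inactive-lane background) divided by His signal to correct for loading. Omit the ratio if His is near background, where it becomes unreliable.
4. Mark any antibody that detects Y321F as not site-specific. Do not estimate occupancy from the difference between lanes, since the mutant's activity may differ.
5. If Y321F is negative, confirm that it retains other phosphotyrosine. An inactive mutant would be negative with a nonspecific phosphotyrosine reagent as well.
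6. Enter "Tyr321 phosphorylated" only with a passing antibody or tandem mass spectrometry. Otherwise enter "tyrosine autophosphorylated, site undetermined", which still tells users that the kinase folded into an active form.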